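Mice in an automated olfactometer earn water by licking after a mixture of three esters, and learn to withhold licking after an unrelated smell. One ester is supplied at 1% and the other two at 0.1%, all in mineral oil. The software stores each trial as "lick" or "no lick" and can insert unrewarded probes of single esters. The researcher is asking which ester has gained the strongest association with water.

Most people would first probe each ester at its concentration in the mixture. To see why that can fail, model lick probability as P = x/(1 + x), where x is association strength multiplied by perceived intensity.

When intensity is high, x is large even for a weak association, and P approaches one. In this illustrative model, x values of 100 and 20 give about 0.99 and 0.95. Reduce intensity tenfold and they give about 0.91 and 0.67. The memories are unchanged, but the gap is now visible. Reduce it too far and both probabilities approach zero.

Therefore, add a shared probe concentration of about one tenth of the lowest used in training, here 0.01%. Simply matching all esters at 0.1% could leave them at the ceiling. Run 0.01% first, in random ester order, among rewarded mixture trials, and compare lick proportions. Confirm that separate mice can learn and discriminate each ester at that level.

The tenfold step comes from limited work in bees, and perceived intensity need not track liquid dilution. Pilot it, going lower if all esters match the mixture and higher if licking collapses.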